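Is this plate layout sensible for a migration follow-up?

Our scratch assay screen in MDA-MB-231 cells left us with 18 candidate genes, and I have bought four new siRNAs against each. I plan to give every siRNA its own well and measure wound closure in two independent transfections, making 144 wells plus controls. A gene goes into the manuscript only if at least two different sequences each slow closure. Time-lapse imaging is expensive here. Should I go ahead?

Yes, keep that layout. A well for every siRNA can be wasteful when the four readings will only be averaged to rank genes. For that job, mixing the four can give an equally reproducible score from a quarter of the wells, although labs disagree on this and you would want to compare both formats on some of your own genes first.

Your rule, however, requires two sequences that each slow closure. A mixed well cannot tell you whether all four worked or just one did, perhaps by silencing an unintended transcript. The individual readings are the evidence you are paying for.

Transfect each siRNA at the same concentration, with non-targeting and positive controls on every plate. Express closure relative to that plate's non-targeting wells, check that the two runs agree, and average them for each sequence. Then count how many sequences per gene pass a threshold chosen in advance. Confirm knockdown as well, and treat a gene with only one active sequence as unconfirmed, however well that sequence repeats.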